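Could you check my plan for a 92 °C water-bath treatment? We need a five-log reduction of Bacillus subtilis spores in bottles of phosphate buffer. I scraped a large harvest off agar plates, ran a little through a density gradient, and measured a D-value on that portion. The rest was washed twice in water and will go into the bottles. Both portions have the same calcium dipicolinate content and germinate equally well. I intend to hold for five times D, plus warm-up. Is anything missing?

Lightly washed spores survive wet heat longer than gradient-purified spores from the same harvest, especially when grown on plates. Dipicolinate and germination can match despite this, so your D-value will probably give too short a hold. There is no established correction factor, so measure the twice-washed stock itself.

Heat it in your buffer at 92 °C, at the challenge concentration, and count survivors at intervals. Plot log10(N/N0) against time, where N0 is the starting count and N the surviving count. Read off where the curve reaches −5. Use five times D, with D = −1/slope, only if the line stays straight that far.

Repeat with an independent harvest washed identically. Take the slower result, then add warm-up time and a margin for batch variation. Confirm the hold in the coldest bottle, using enough twice-washed spores to detect five logs of killing.

The evidence for this effect covers only a few strains, so let your own curves decide. Record the washes and any preheating, and remeasure if they change.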